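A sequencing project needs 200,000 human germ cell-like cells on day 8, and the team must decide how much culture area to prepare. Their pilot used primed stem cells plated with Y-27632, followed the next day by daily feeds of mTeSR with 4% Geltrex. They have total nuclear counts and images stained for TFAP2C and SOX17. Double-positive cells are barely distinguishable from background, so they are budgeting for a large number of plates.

Start with what determines the harvest. If N is the total number of cells per cm² on day 8, f is the germ cell-like fraction and r is the fraction recovered, then the required area is A = 200,000 / (N × f × r).

As f approaches zero, no practical area is enough, so ask where f comes from. In these cultures, amnion-like cells appear first and induce germ cell fate in adjacent cells. That mixed tissue forms when matrix arrives within hours of plating. When it arrives a day later, colonies become epiblast-like or amniotic cysts without germ cell-like cells. The pilot's f therefore reflects its schedule, and extra plates would only multiply the wrong tissue.

It follows that the matrix must go on before the ROCK inhibitor comes off. Measure f again with this schedule.

1. Treat the surface with 1% Geltrex at 37°C for an hour or more.
2. Plate 30,000 single cells/cm² in mTeSR plus 10 µM Y-27632, and start the clock.
3. After 2 hours at 37°C, gently change to mTeSR plus 10 µM Y-27632 and 4% (v/v) Geltrex, combined cold.
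4. At hour 24, feed with 4% Geltrex medium lacking inhibitor, and continue daily.
5. On day 8, divide TFAP2C/SOX17 double-positive cells by all cells, confirming identity with NANOG. Measure N and r in sister wells.

For provisional budgeting, take f as roughly 0.2. The team then needs about a million total cells before losses, or two million if they recover half. Dividing that total by N gives the area.

The 2-hour interval rests on coarse evidence. Before ordering for the full run, they should compare day 3 marker counts after additions at 2, 12 and 24 hours using their own line and matrix lot.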